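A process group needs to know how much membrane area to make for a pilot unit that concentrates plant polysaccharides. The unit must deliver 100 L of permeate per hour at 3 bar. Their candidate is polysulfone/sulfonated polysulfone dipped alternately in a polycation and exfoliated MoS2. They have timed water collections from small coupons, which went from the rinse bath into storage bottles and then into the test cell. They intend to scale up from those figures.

The required area is A = Q/(P × Δp), where Q is the target flow, Δp is pressure, and P is permeability. A coupon gives P as volume/(area × time × pressure). Any overestimate of P therefore makes the unit too small.

Now consider what the water passes through. If a fraction f of the coating is missing, the coupon gives approximately

P(measured) = (1 − f) × P(coated) + f × P(bare).

Bare support is more permeable, so missing film raises the reading while letting product escape. These coupons were never dried, and such coatings can peel in water. We cannot assume that f is zero.

Brief drying helps keep f near zero, plausibly by drawing film and support together. Full drying collapses the support's pores. The sizing value must therefore come from new, partially dried coupons.

1. Choose a nanosheet polycation similar in size to the MoS2, since free polymer appears to allow restacking and swelling in salt.
2. Build about nine bilayers, using 0.5 g/L baths at pH 7 for about 15 minutes per layer and rinsing after each. Delamination sets in above roughly twelve.
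3. Dry the rinsed coupons for 10 minutes at 60 °C, and then bottle them in water.
4. Soak undried controls too, and compare them for loose film and bare areas. The adhesion evidence is narrow and visual, so confirm the least drying that holds the coating.
5. Measure P for coated and bare supports, both dried and undried. Loss beyond the bare support's suggests restacking.
6. Confirm steady-state polyethylene glycol rejection before and after storage. If it falls, look for peeling before suspecting oxidation.

With the dried value in L/m²/h/bar, A = 100/(3 × P) square meters. Losing about a fifth of the permeability with nanosheet spacers means about a quarter more area than an intact wet film would need. Add allowances for fouling and concentration polarization afterward.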